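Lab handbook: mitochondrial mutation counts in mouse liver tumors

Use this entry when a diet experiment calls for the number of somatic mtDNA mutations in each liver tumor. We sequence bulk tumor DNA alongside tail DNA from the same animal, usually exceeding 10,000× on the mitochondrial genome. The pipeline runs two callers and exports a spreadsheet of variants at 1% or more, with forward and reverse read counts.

1. Do not total the spreadsheet. Reproducible errors can pass both callers, both strands and the tail comparison at any depth, so treat a heap of calls near 1% as suspect.

2. Build a benchmark from variants above 5%, where artifacts intrude less. Require both callers, at least two reads per strand and under 1% in tail. Mask unreliable mouse positions, since human coordinates do not transfer.

3. Display its substitutions by strand and trinucleotide, separating the control region, whose bias can differ. This shows what credible mutations look like.

4. Do likewise at 1–2%, 2–3% and 3–5%. This matters most, because surplus T>G, other transversions or flattened strand bias expose errors that the filters missed.

5. Estimate each band's minimum artifact share as roughly (p − r)/(1 − r), where p and r are the suspect substitution's fractions in the band and benchmark. This presumes that the true spectrum is constant.

6. Retain 5% unless every added band matches the benchmark, and record mismatching bands as unresolved. The default loses real mutations and rests on limited human evidence, so recheck it for each workflow.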